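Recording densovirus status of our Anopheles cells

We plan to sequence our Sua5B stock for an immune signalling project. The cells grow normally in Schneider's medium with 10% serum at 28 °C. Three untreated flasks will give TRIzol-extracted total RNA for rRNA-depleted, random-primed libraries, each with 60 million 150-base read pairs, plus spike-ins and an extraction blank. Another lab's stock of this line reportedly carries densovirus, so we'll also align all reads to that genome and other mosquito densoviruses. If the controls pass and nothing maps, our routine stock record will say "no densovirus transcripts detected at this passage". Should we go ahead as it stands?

The first thing to settle is whether an RNA library can see a virus with a single-stranded DNA genome. TRIzol will leave most viral DNA out of the aqueous phase, but a densovirus maintaining itself in dividing cells has to transcribe its nonstructural and capsid genes. Those messages will survive rRNA depletion and be copied by random primers. Completely silent viral DNA could escape you, but your proposed wording makes no claim about that.

Could a persistent infection be too faint to show up? Normal growth offers little reassurance, since mosquito cells can carry densoviruses without visible damage. However, three flasks give you about 180 million read pairs, so even a transcript contributing one pair in a million would appear around 180 times. Growing cultures also supply the S-phase cells these viruses need, and the spike-ins will reveal a library with poor sensitivity. An exceptionally rare infected cell remains possible, which the word "detected" already allows for.

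Sequence divergence would matter if you had only a distant reference. Here you have the genome reported from the same cell line, along with its relatives, and ordinary strain variation would not stop 150-base reads aligning across it. Because you are aligning all reads, you also avoid losing viral sequences in a host-filtering step. Virus-like insertions in the mosquito genome or stray reads from another library could produce a few ambiguous matches, but those would complicate a positive finding and would not undermine a result in which nothing maps.

Finally, the other lab's report need not conflict with a negative in yours. Separately maintained stocks have different histories of exposure, and your entry describes only your material at one passage. Adding DNA PCR would address a broader claim than this routine record makes.

Yes, go ahead as it stands. If the controls pass and nothing maps, I am confident that "no densovirus transcripts detected at this passage" is an accurate and adequately supported entry.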